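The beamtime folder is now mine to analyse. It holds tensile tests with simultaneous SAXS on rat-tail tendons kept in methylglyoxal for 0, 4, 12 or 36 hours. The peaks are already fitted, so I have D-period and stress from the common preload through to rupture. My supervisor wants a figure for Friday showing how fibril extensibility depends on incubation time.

I need D₀ against incubation time before anything else. This reagent can shrink the preloaded period by a nanometre or two, and untreated fibrils only lengthen by roughly two before yielding. Normalising each tendon to its own start could turn progressive shortening into an apparent rise in extensibility.

If D₀ holds steady, ordinary strain will do. If it moves, Friday's figure will show stress against D in nanometres, with absolute yield period and stiffness in MPa/nm compared across times. I'll list percentages too, labelled as extension from the mounted state.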